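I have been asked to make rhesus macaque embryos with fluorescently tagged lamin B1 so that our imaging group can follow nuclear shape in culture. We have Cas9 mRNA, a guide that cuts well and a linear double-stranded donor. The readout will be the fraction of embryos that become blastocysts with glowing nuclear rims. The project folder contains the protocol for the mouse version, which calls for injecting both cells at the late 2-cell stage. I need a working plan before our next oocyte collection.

The biggest decision is when to inject, and I should choose the zygote. Waiting for two cells roughly doubles knock-in in mice, but in cynomolgus embryos it lowers the yield considerably. Waiting for four cells, closer to monkey genome activation, lowers it further. Cleaving monkey embryos may lack the long G2 phase and open chromatin of the mouse 2-cell embryo, although that explanation is untested. For rhesus, another macaque is my best available guide.

I will start looking for pronuclei about six hours after sperm injection and deliver 1–3 pl once I see two. The mix will contain Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl. I should check beforehand that the homology arms are roughly 800 bases long.

For extra yield, I will briefly suppress microhomology-mediated end joining, which competes with the homology-directed repair I need. That means adding CasRx mRNA at 100 ng/µl and three or four guides matching rhesus POLQ transcripts at 50 ng/µl each. Quantitative RT-PCR will tell me whether the transcript falls.

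Collections vary, so I will divide each between POLQ and control guides and compare within collections for at least three rounds. My score will be positive blastocysts divided by all injected embryos, since counting only survivors would hide toxicity. I will also sequence both junctions to confirm that the tag sits where intended.

I am extrapolating across species from a stage ranking that rests on one locus in one laboratory, so I cannot promise an effect size. The monkey evidence ends at cultured embryos, and the genomic safety of the knockdown has barely been examined. If the imaging group wants the mouse schedule, it will first have to outperform zygotes injected from the same collection.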